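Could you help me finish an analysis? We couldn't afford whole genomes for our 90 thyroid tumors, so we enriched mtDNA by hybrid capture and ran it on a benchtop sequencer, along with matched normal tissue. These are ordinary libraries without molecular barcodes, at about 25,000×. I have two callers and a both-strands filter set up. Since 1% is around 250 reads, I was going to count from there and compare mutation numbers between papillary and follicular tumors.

Start from 5%, and go lower only if the substitution pattern allows it. Capture buys depth, but a recurring error can also supply 250 reads, satisfy both callers on both strands, and narrowly miss the cutoff in normal tissue.

First, collect trusted calls: both callers agree, the tumor exceeds 5%, the normal is under 1%, and each strand has two or more supporting reads. Drop positions 513–525 and 3105–3109.

Next, graph them by strand and flanking bases. You should mainly see C>T on the heavy strand and T>C on the light. Keep the control region apart, since the bias flips there.

Most importantly, set the 1–2%, 2–3% and 3–5% calls beside that graph. If calls multiply toward 1% while T>G climbs and strand bias fades, your subtype comparison could largely be comparing errors. Inspect other substitutions too, because this cutoff has limited support and your platform may make different mistakes.

Move down only through bins that look like the trusted calls. List the rest as unresolved, and retest a subset with fresh, error-corrected libraries if they matter.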